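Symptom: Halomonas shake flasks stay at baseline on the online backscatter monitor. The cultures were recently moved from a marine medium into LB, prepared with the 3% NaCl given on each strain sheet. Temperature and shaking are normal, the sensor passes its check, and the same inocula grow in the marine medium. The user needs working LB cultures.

Likely cause: The listed salt level belongs to the original medium. Halomonas often needs more NaCl in LB, so this symptom does not demonstrate a mineral deficiency.

Remedy: Remake the LB at 8% total NaCl, counting salt in the premix, and add nothing else. This usually restores growth. If it does not, try 2% before investigating magnesium, pH or nutrients. Start future transfers at 8%.

Verification: Passage any recovered culture into the same recipe. Support for this fix comes mostly from microplates, so confirm it in your flasks.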